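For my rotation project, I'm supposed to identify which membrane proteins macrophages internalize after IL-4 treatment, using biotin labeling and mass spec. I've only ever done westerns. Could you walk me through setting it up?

You'll label surface proteins with cleavable biotin, allow uptake, strip the biotin left outside and capture what was protected inside. Get this working by western first, and ask your mass spec facility now about buffers and digestion.

Start with 5 to 10 million macrophages per sample. Wash with cold PBS containing calcium and magnesium, label with freshly dissolved sulfo-NHS-SS-biotin at 0.5 mg/mL for 30 minutes on ice, and quench with 100 mM glycine. Warm to 37°C for 15 to 30 minutes with or without 20 ng/mL IL-4. If your supervisor means polarized macrophages, pretreat with IL-4 for 24 hours instead.

Chill, strip three times for 15 minutes with fresh 100 mM MesNa at pH 8.6, and quench with 20 mM iodoacetamide. Lyse in RIPA with protease inhibitors but no DTT, which cleaves the label. Bind equal protein amounts to magnetic streptavidin and wash stringently, finishing without detergent.

For each treatment, include an unstripped surface sample and an ice-only stripped sample, plus an unlabeled background control. In your pilot blot, transferrin receptor should be strong at the surface, present after uptake and nearly absent from both negative controls. GAPDH should be absent from eluates.

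Leftover surface biotin mimics uptake and varies between labs, so compare ice-only and warmed stripped lysates on a nonreducing streptavidin-HRP blot. If background is substantial relative to uptake, try masking both samples before lysis with 25 µg/mL free streptavidin for 30 minutes on ice. Wash thoroughly, then check by pulldown that it helped.

Then submit three or four biological replicates, and have the identically processed ice-only control subtracted peptide by peptide. Compare uptake relative to surface abundance, so increased expression isn't mistaken for faster internalization.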